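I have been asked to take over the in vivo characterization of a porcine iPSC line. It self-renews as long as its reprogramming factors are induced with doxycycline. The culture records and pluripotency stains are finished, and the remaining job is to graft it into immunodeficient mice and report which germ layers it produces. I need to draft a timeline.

What will sustain these cells once they are in a mouse? They need the transgenes in culture, and I cannot assume engraftment changes that. If I stop induction early and wait a month, the graft may regress and I could wrongly call the line negative. Even a week might halve its diameter, leaving about an eighth of the volume.

So my timeline has to follow tumor size. I will give 2 mg/mL doxycycline in the water from injection until the mass is close to 10 mm, respecting welfare limits. That could take around seven weeks. Then come seven days of plain water, daily measurements and harvest. A halved diameter or a fall to 5 mm brings the harvest forward.

The tissue may look immature, so I will back up histology with βIII-tubulin, smooth muscle actin and SOX17, each colocalized with a pig-specific marker. Finding all three would show differentiation after supported growth, without proving full reprogramming. The schedule is only lightly tested, and my own measurements will show how well it fits.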